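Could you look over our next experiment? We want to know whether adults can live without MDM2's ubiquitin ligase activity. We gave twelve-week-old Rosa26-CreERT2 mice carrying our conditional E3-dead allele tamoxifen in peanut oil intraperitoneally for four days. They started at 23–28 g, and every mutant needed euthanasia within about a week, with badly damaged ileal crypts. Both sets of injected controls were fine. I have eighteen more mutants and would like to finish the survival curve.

Survival after induction reflects both the allele and the way it was switched on. Intraperitoneal tamoxifen in oil can damage intestine in which p53 is accumulating while sparing every control, so repeating your protocol could simply reproduce an artifact.

1. Get subcutaneous dosing approved, then compare routes in a few mutants and Cre-positive wild-type littermates of both sexes. This matters most, and the supporting evidence is thin enough to warrant your own pilot.
2. Match the doses: 3 mg, followed by 2 mg daily for three days. At 20 mg/mL, inject 150 µL and then 100 µL.
3. Weigh daily and sample gut and spleen on days 5 and 10. After subcutaneous dosing, expect p21 to rise and settle while p53 remains high.
4. Establish similar switching in both arms by allele-specific PCR.
5. If the subcutaneous mutants stay well, build your curve that way. Measure plasma lipase, ALT and AST for hidden pancreatic or liver injury, and retest recombination at the end.

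Call the activity essential only if well-induced mutants sicken by both routes.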